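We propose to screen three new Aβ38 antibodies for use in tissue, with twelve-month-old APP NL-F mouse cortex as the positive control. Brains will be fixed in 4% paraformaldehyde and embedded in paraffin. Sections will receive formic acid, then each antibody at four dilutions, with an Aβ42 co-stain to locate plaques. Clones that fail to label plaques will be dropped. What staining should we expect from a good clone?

Review: The screen depends on a positive control remaining positive throughout its preparation. Wherever processing can remove or obscure a target, a sound detector and a useless one may give the same blank, and a sturdier neighbouring marker will offer false reassurance.

Aβ38 is such a target. In NL-F mice it can be undetectable after paraformaldehyde and formic acid, yet visible after Bouin's fixation of the same brain. The plaques are probably fixed too weakly, though the mechanism is unsettled. Since Aβ42 changes little, even a good clone may show nothing on clearly marked plaques, and you would discard it.

Prepare the control tissue in Bouin's fluid, which preserves solid plaques with visible Aβ38. Davidson's also gives solid plaques, but the evidence for it is limited to NL-G-F mice. Perfuse with PBS, immerse at once for one day, and treat dewaxed sections with 98% formic acid for four minutes. Keep a paraformaldehyde hemisphere from a few animals for comparison, and reject no clone until it has also failed on the Bouin's side.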